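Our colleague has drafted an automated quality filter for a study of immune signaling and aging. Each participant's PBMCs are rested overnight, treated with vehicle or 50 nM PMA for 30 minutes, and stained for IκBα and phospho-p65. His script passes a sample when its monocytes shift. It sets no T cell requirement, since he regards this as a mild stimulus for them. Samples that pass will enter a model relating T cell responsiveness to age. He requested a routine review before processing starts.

The filter should be rewritten, because it could reject good samples while admitting faulty ones. Under these conditions, essentially all healthy T cells and B cells activate NF-κB, whereas monocytes show no robust response. PMA's reputation as an incomplete T cell stimulus comes from outcomes such as cytokine production, which normally need ionomycin too. Early IκB kinase activation can be driven by protein kinase C. If poorly stimulated samples are accepted as normal, handling differences could end up in the model as an effect of age.

1. Make a population-wide lymphocyte shift the expected PMA result. The script should look for reduced IκBα and increased phospho-p65 relative to the same participant's untreated lineage.
2. Flag samples that retain a large unshifted T cell subset. Review the reagent, incubation temperature and fixation, then repeat beside a healthy reference aliquot. Retain reproducible differences when the reference works, as they may be biological.
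3. Add a tube with 100 ng/mL ultrapure LPS and move the monocyte criterion there. Lymphocytes should not be required to respond in it.
4. Standardize processing. Follow the 30 minutes in a 37°C water bath with ten volumes of fixative for 10 minutes at 37°C, then 30 minutes in methanol-based buffer on ice, blocking and staining.
5. Define lineages with CD3, CD20 and HLA-DR, taking cells positive only for HLA-DR as the monocyte approximation.
6. Derive numerical limits from a pilot, using median shifts and distribution shape. A simple positive cutoff can divide one uniformly shifted peak into apparent responders and nonresponders. For the same reason, shift size is a better input to the age model than percent positive.

The expected pattern has been characterized in only a few healthy people, at one dose and time. He should include both younger and older volunteers in the pilot before locking the filter.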